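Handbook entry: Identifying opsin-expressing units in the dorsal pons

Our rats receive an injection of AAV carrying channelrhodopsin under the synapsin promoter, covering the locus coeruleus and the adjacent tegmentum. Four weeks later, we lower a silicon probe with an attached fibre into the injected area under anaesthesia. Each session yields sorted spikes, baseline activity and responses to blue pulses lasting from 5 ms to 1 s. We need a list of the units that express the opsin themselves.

Use conventional short-pulse timing criteria for this preparation. Those criteria lose real cells when opsin is confined to noradrenergic locus coeruleus neurons, which charge slowly and appear to inhibit their neighbours. In that case, a rate increase during long pulses can justify a tag. Our synapsin promoter, however, also drives expression in nearby glutamatergic neurons, so a slow response could be synaptic.

1. Record two minutes of baseline and check isolation. This supplies the spontaneous waveform and the chance of a spike falling in any short window.
2. Deliver repeated 5 ms pulses, allowing firing to recover between them. Brief pulses limit the time available for recruiting the surrounding network.
3. Measure first-spike latency, jitter and spike probability. Strong direct drive produces early, reliable, tightly timed spikes, whereas a synapse adds delay and variability.
4. Tag only units that meet all three criteria, using cutoffs piloted and then fixed. Fixing them prevents the desired answer from shaping the labels.
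5. Require evoked waveforms to match spontaneous ones, because light artefacts and overlapping spikes can imitate a response. Opsin-free animals provide a further artefact check.
6. Leave units excited only by long pulses off the tagged list. Some may express weakly, but these data cannot separate them from cells driven by their neighbours.
7. Confirm the probe track and the spread of expression, and stain for dopamine β-hydroxylase. A tag here indicates opsin expression and does not establish that a cell is noradrenergic.

Revisit this entry if we move to a noradrenergic-selective promoter. Even then, results with long-pulse tagging are mixed across labs, so check selectivity histologically and test untransduced neighbours for excitation before relaxing the timing rules.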